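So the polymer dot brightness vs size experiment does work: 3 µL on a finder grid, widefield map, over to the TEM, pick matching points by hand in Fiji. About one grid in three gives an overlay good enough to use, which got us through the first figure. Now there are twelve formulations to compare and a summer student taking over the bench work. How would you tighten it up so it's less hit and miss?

Add fiducials visible in both microscopes, so the student never has to guess which points match. I'd use 100 to 200 nm fluorescent beads, clearly larger than your dots and in a separate colour channel, at 10 to 15 per mapped field. Fit an affine transform to their centres in BigWarp or ec-CLEM, and set a pass mark, such as under 150 nm error on beads left out of the fit.

Then standardise deposition, the other likely source of failures. Glow-discharge the grid, apply your 3 µL for two minutes and wick it off. Dry it fully before mapping, since drying afterwards can move and clump dots, which fiducials can't correct. If they are too dim dry, try depositing them in 1% gelatin to hold them in place. That is unproven for polymer dots, so check that it doesn't hide their edges or skew brightness.

Try three dilutions per formulation, aiming for dots 2 to 3 µm apart or more. Only send grids to the TEM if widefield shows three flat, intact, well-populated squares. A look through your failed grids will show whether crowding, movement, torn film or alignment needs most attention.

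For the comparison, fix illumination and exposure, flat-field the images, and focus on an adjacent area to limit bleaching. Run one reference formulation every session and at least two grids per formulation, in mixed order. Exclude spots containing more than one dot.

Have the student reproduce your first figure from a one-page protocol, including a check for mirroring, before starting on the twelve.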